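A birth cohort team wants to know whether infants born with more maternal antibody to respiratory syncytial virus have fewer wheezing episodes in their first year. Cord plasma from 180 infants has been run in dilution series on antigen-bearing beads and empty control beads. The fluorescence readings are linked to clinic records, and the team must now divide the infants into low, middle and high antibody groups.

Group the infants by area under the background-subtracted curve if unscaled plots show widely differing plateaus.

To see why, write the net signal at reciprocal dilution d as

S(d) = H / (1 + (d/EC50)^slope).

The height H can vary between plasmas by orders of magnitude. Solving S = H/2 gives d = EC50, and H cancels. Grouping by EC50 can thus misplace infants and blur any association with wheezing. In contrast, AUC = ∫S d(log d), taken over common limits, scales with H, as does a near-plateau reading.

Algebra cannot prove that height tracks antibody, so verify the ranking against an independent quantitative assay.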